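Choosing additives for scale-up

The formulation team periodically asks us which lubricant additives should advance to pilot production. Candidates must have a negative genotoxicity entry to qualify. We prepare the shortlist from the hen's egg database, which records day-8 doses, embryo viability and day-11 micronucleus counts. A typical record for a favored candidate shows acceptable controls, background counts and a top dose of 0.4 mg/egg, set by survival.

1. Withhold approval from negatives with strong toxicity below 1 mg/egg, because embryo death can mask genotoxicity.
2. Redo their range-finding on day 9, exceeding ten times the previous limit if soluble, because tolerance can rise roughly two- to tenfold.
3. Test at least three doses up to the new limit, with controls, and sample on day 11. Apply once, on day 9, because repeated dosing has no proven detection benefit.
4. Base the shortlist on the retest. Its track record is short, so verify that increases are dose-dependent or repeatable.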